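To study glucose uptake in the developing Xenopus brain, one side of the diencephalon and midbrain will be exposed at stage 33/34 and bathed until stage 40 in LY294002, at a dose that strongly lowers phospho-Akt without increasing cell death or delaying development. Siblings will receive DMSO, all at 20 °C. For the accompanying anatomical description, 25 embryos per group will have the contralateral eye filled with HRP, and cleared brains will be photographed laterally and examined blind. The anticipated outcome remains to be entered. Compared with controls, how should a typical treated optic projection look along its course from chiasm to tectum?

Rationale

The forecast depends on where retinal axons are during treatment. At stage 33/34, the leading axons have crossed the chiasm and are entering the ventral optic tract. They then climb the diencephalon, turn caudally at its middle and reach the tectum around stage 37/38. Crossing and initial ascent should therefore be largely spared, while the turn and target entry fall within the exposure.

A uniformly stunted or sparse projection could follow from toxicity or energy shortage. However, the dose neither increases death nor delays development, the cells still carry yolk, and the retinal cell bodies lie outside the exposed area. Reduced glucose uptake alone gives little reason to expect general failure, and surgery and solvent are matched in the siblings.

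Direct action on growth cones is more plausible, because the tract runs superficially and PI3K contributes to their responses to guidance cues. Yet steering can be more sensitive to PI3K inhibition than basal extension is. Some slowing is possible, but the larger effect should appear where axons have to change direction.

The consideration that carries most weight is that the drug also bathes the neuroepithelium supplying those directions. The caudal turn depends on Slit1 and Sema3A in the neighbouring forebrain, whose expression needs continuing FGF signalling, and PI3K and Akt form a major branch downstream of FGF receptors. Strong inhibition over roughly a day could run down these cues in otherwise healthy tissue. Although they are repellents, together they drive axons onward out of the mid-diencephalon, so their loss favours arrest at the turn over free wandering. Impaired growth cone responsiveness would compound this.

The outcome to enter is a projection that leaves the chiasm and ascends fairly normally, then stalls around the mid-diencephalic caudal turn, with most axons failing to reach the tectum that control axons have innervated by stage 40. Some fibres, and some embryos, will probably escape. Confidence is reasonably good that the projection will fall short, and moderate for the precise stopping point.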